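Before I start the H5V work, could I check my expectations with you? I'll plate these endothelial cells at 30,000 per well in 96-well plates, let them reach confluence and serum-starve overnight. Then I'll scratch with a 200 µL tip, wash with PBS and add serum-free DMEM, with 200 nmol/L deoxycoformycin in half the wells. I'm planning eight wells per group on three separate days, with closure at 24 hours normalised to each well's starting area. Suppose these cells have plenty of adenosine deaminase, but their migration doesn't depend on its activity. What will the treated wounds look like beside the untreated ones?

Deoxycoformycin binds adenosine deaminase very tightly, so 200 nmol/L should inhibit essentially all of it. That makes me think about toxicity, because blocking the enzyme can let deoxyadenosine accumulate as dATP and deplete ATP, and sick cells close wounds slowly whatever drives their migration.

But that needs a substantial supply of deoxyadenosine, usually added at micromolar levels in culture, and it mainly affects lymphoid cells, which trap it efficiently. DMEM contains no nucleosides, you have no serum, and the PBS wash removes most scratch debris. The little that a monolayer releases will be diluted into the medium. Endothelial cells also make most of their ATP by glycolysis, and serum starvation leaves them plenty of glucose. I don't see an energy crisis developing in 24 hours.

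Given that their migration doesn't need the enzyme, the treated wounds should look like the untreated ones. Expect intact monolayers, similarly advanced edges and the same percentage closure within well-to-well scatter, even if neither group closes fully without serum.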